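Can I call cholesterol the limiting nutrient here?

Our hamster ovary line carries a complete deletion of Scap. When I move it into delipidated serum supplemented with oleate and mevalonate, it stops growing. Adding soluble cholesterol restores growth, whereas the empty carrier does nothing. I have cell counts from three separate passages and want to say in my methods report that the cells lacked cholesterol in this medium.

Growth patterns like this arise when cells cannot make enough cholesterol and lose their outside supply. Add-back becomes ambiguous when the block is imposed with 25-hydroxycholesterol, because soluble cholesterol can undo its repression of SREBP-2 targets and perhaps restart the whole pathway. Those experiments need the target genes measured during rescue. Your block, however, is a Scap deletion. There is no oxysterol to counteract, and cholesterol cannot replace the protein needed to activate SREBP-2. Go ahead and report that cholesterol limited growth in that medium.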